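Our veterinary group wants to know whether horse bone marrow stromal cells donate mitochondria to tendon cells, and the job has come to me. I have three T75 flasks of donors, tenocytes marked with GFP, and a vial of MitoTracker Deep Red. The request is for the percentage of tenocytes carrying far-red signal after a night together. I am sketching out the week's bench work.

A tenocyte can turn far-red in two ways: it receives labeled mitochondria, or its own mitochondria collect dye released by the donors. Rinsing mostly removes dye outside the cells, and release continues afterward. If I stain and mix on one day, even with an hour's rest, leakage could swamp any real donation. The donors therefore need a day to themselves.

On Monday I will stain them, still attached, with 100 nM dye in 10 mL complete medium for 20 minutes at 37°C. After a PBS rinse and five 10 mL medium washes, they get 24 hours in 12 mL dye-free medium. On Tuesday I will discard that, rinse, trypsinize, neutralize, spin, wash the pellet twice and mix 1:1.

That interval rests on only a few cell types, so I must check it for horse cells. Each run will include stained donors above tenocytes in a 0.4 µm insert for the same night. Those tenocytes should look like ones kept with unstained donors. I will also look for discrete labeled mitochondria inside co-cultured recipients.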